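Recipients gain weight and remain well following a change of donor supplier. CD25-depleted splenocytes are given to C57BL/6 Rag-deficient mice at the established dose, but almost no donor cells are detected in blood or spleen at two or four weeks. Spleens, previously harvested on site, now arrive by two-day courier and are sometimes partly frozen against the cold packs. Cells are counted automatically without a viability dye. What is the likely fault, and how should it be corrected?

You are most likely injecting dead cells. Two days in transit with partial freezing kills lymphocytes, and your counter still counts them.

1. Confirm this by staining the next shipment with a viability dye and CD4, alongside a fresh spleen.
2. Order live donors and harvest on site. Otherwise, ship spleens overnight in medium at 2 to 8°C, insulated from the packs, and reject any that have frozen.
3. Dose by viable count after depletion, aiming for at least 85% viability. Increasing the dose will not reliably rescue damaged preparations.
4. Check blood for donor T cells at two weeks.

If fresh, viable cells also disappear, check donor strain and sex, since a mismatch can cause NK rejection when the backgrounds differ. Restart with new recipients, as this cohort is unlikely to develop consistent colitis.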